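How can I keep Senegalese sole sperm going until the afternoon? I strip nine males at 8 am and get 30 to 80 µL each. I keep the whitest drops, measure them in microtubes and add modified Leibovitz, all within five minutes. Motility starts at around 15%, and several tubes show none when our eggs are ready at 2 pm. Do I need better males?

Best answer: Change your collection first. Even white sole milt almost always carries urine, which seems to trigger the sperm early, so five undiluted minutes cost both motility and shelf life. Put the Leibovitz in the syringe before touching the fish, right at the tip: 120 µL suits your 30 µL low end. Pull each drop straight into it, urine and all, and mix gently. Then subtract 120 µL from the total to get the milt volume, and bring the extender up to four times that. Expect some decline by afternoon anyway, so strip later if possible and retest.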